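Dear student,

An enzymologist would assume that the buffer which best preserves a protein is also the best one to test it in. But concentrated ammonium sulfate, which keeps the protease inhibitor PAI-1 active, makes it look resistant to copper, possibly by stabilising it or weakening copper binding.

Likewise, people add iodixanol to collagen so that they can see deeper into the gel. Added before setting, it keeps the molecules from forming fibrils and leaves a liquid. Use enough of an assistant, and it joins in the experiment.

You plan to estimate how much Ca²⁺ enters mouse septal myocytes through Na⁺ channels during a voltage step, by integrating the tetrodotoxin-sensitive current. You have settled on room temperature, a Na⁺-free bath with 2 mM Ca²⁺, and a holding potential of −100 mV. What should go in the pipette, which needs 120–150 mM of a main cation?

That cation is your ammonium sulfate or iodixanol, so abundant that a small misbehaviour could rival your signal. The customary choice, Cs⁺, trickles out through the very channels you are studying, as does K⁺. Tetrodotoxin subtraction retains this efflux, so your integral would understate Ca²⁺ entry. In apical cells, it could suggest none at all.

You can't just lower the salt, as the enzymologist can, because the cell needs osmotic balance. Choose impermeant N-methyl-D-glucamine at 150 mM, with 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid. Correct any overshoot with Tris base, so that no Cs⁺, K⁺ or Na⁺ creeps back in.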